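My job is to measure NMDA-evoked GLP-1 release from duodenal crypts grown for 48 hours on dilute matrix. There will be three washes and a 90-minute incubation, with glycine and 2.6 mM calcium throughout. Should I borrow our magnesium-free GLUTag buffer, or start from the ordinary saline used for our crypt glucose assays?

The borrowed buffer would put a thin, anchored layer under a liquid it has never met. A hold that was adequate during preparation can give way during measurement. Ionic liquids, for instance, can lift a carbon coating, so that the wetting measured belongs to the support.

My coating is the crypts. If half the lysate floated off during stimulation, 5% release would read as about 9.5%, and I might credit NMDA.

I will start with ordinary saline, keeping 1.2 mM magnesium in washes and stimulations. On limited evidence, established crypts can detach rapidly without it, even though calcium is present and GLUTag cells cope. Residual channel block will make a negative result inconclusive. I will go lower only if spare wells at 0.6, 0.3 or 0.1 mM retain their crypts and secrete normally after full handling.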